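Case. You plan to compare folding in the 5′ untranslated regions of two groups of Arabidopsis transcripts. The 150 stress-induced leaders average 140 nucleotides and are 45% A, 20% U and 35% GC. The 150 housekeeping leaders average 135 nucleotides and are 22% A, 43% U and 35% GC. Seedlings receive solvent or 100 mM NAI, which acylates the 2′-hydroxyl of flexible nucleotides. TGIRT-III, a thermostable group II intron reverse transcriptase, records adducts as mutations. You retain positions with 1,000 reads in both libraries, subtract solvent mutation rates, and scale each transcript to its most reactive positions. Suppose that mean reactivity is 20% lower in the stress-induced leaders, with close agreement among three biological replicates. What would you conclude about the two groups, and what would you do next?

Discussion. The tempting reading is that the stress-induced leaders are more folded, but that requires equally flexible nucleotides to give equal signals in both groups.

Length and GC content are matched, so neither explains the gap. The depth threshold and agreement among replicates make sampling noise unlikely, and solvent subtraction removes ordinary enzyme errors. None of these, however, reveals adducts that were formed but never recorded.

The conspicuous difference is A versus U. Could that produce more real pairing in the stress group? Both groups have a similar ceiling on A–U pairs, set by the scarcer base, and the U-rich leaders have more opportunity for G–U pairs. Composition therefore gives little reason to expect it. Could it be simple reagent preference? NAI generally reacts well with unpaired A, which would push raw signal the other way. Scaling could reverse that, though, because a few very reactive adenosines would depress every other value in their transcript.

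Then there is the readout. Mutational profiling assumes that an adduct makes the enzyme err at a fairly consistent rate, which is reasonable in mixed sequence. At 45% A, runs of four adenosines should be about seventeen times as common as at 22%. From limited experimental evidence on these enzymes, rather than from your data, I would expect that reverse transcriptases can pass modifications within A runs while leaving little trace, and slippage there also makes mutations hard to assign. Open A tracts could thus appear protected in every replicate. I consider this a serious risk, although I cannot say that it accounts for the whole 20%.

I would conclude only that the scaled signal is lower, with no folding difference established. Next, reanalyse the unscaled rates by base and run length, to see whether the deficit concentrates in A tracts. Then probe a representative pool of both groups under denaturing conditions, using the same NAI, TGIRT-III and analysis. A gap that persists in unfolded RNA belongs to the method, and only protection beyond that baseline supports folding or protein binding in seedlings.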